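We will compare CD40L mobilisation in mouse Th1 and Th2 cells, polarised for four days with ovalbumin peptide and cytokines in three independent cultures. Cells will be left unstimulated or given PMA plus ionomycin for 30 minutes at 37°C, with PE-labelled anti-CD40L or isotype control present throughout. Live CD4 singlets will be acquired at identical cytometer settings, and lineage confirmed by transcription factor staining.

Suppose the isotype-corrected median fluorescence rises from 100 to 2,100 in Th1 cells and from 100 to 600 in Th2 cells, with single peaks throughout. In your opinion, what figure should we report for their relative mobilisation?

Labelled antibody present throughout stimulation captures CD40L as it reaches the surface, and the fluorescence stays with the cell even if the protein is then internalised. Over 30 minutes, the signal mainly reflects release of preformed stores, with little time for new synthesis. With the same antibody and settings, the increase over unstimulated cells measures the relative amount mobilised.

A lower Th2 signal could mislead if those cells had simply been stimulated less effectively. However, PMA and ionomycin bypass the T cell receptor and strongly activate both subsets. The single shifted Th2 peak also argues against a large unresponsive fraction dragging down the median. Permeabilisation efficiency is irrelevant to this readout because CD40L is labelled on intact cells. Neither gives a good reason to discount the difference.

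The Th1 increase is 2,100 minus 100, or 2,000 units, and the Th2 increase is 600 minus 100, or 500 units. Dividing the stimulated values directly would give 3.5, but that includes the baseline signal present without stimulation.

I would report that Th1 cells mobilise about four times as much CD40L per cell as Th2 cells in 30 minutes of PMA plus ionomycin, or equivalently that Th2 mobilisation is 25% of the Th1 level. Calculate the ratio within each of the three cultures and show those values alongside their geometric mean.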